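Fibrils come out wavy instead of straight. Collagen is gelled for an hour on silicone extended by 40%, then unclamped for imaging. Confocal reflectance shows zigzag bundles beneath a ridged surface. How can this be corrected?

Your gel is most likely buckling because it is released after it has set. Releasing a 40% extension shortens it by about 29%, and a finished network folds, whereas short fibrils in partly liquid collagen can rotate into line. Keep the extension, but release as fibrils first appear, about five minutes after loading at room temperature. Then finish gelation for 30 minutes at 37 °C, keeping the gel wet. Straight fibrils should then lie perpendicular to the original stretch.

Try 5, 10 and 15 minutes at room temperature, since setting time varies with the collagen lot, and choose the earliest that aligns well. Random fibrils suggest release was too early, and ridges too late. If ridges remain, 30% extension, slower release or a thinner gel is also worth trying.

The other possibility is that the gel is lifting off the silicone. An XZ confocal view will distinguish the two: folds above an attached base indicate buckling, whereas gaps underneath indicate failed adhesion. For the latter, coat the silicone with 2 mg/ml dopamine in 10 mM Tris at pH 8.5 for a few hours and rinse well.

Run these comparisons without cells, and image one gel before unclamping to confirm that the waves appear on release. Keep the silicone flat during imaging, because bending can itself wrinkle the gel. If early release gives too little alignment, cast on relaxed silicone, then stretch by 20 to 30% and hold it there, which straightens fibrils along the pull.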